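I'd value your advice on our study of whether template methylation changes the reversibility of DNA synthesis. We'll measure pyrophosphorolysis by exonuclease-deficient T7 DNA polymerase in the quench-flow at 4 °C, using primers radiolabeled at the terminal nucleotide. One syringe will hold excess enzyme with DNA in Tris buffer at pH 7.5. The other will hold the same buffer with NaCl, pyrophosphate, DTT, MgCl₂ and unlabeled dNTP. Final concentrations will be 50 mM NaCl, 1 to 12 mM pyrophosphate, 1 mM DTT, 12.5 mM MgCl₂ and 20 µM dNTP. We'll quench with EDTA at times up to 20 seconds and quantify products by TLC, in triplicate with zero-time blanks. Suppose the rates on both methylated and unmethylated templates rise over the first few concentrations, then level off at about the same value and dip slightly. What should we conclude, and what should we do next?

That pattern would not yet show that methylation leaves reversibility unchanged. A plateau looks like enzyme saturation, but simple saturation does not produce a dip, and a ceiling shared by both templates could be set by the solution.

Along your titration, the state of the magnesium changes too. At 1 mM pyrophosphate it is in large excess, whereas at 12 mM most is complexed, leaving little free for the polymerase's catalytic metal site. Magnesium pyrophosphate is also poorly soluble. Assuming equal-volume mixing, your second syringe holds 25 mM magnesium with up to 24 mM pyrophosphate, and it sits far longer than the reaction lasts. Precipitation could cap the dissolved substrate, while falling free magnesium could cause the dip. I think one or both are likely, although real saturation or substrate inhibition remains possible. Triplicates and zero-time blanks would reveal neither.

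The other candidates fit less well. Excess enzyme preloaded on DNA makes binding and turnover unlikely limits, and unlabeled dNTP should suppress reincorporation of the released label. Residual exonuclease would give a monophosphate that TLC separates from your triphosphate product. The modest rates expected at 4 °C should also be well within the instrument's range. The rising portions may still be informative, but any fitted maximum or apparent affinity is doubtful.

I would withhold the conclusion and repeat the titration with MgCl₂ moved to the enzyme syringe, loaded just before use, and adjusted at each pyrophosphate concentration to give a constant calculated free magnesium of about 2 mM after mixing. Because precipitate could still form, first mix each final composition without enzyme at 4 °C and follow light scattering for 20 seconds, keeping only concentrations that stay clear. If both templates still reach the same plateau, you can report similar maximal pyrophosphorolysis rates. If the usable range ends before saturation, compare the initial slopes of rate against concentration instead.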